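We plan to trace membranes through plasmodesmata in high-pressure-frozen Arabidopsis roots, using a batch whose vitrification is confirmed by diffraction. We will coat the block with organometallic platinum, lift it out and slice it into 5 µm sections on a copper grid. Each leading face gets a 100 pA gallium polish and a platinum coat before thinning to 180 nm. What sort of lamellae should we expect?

Crystalline ice is the usual fear with plant tissue, but your diffraction check covers that. I would look instead at the surface that your smoothing cut passes through first. When a beam enters through uneven, unprotected material, it probably carries that unevenness down the wall it is cutting. Anything deposited on the wall then follows the grooves, and can leave gaps.

Your polish enters through the top of each section. Although you coat the block, slicing exposes new tops with no platinum on them. You may therefore get a patchy front coat, and lamellae with curtains, which are thickness streaks along the milling direction. Membranes will be harder to follow in the thick bands, so you could lose scarce plasmodesmata or mistake poor visibility for a break. Even a polish as gentle as yours can leave this problem.

Cap the tops before you polish. With all sections firmly attached, turn the grid perpendicular to the gas injector and deposit organometallic platinum for about 20 seconds. Set the grid perpendicular to the ion beam and polish each face through the cap, using a cleaning cross-section at 30 kV and 1 nA, with a depth setting near 4 µm. Then return to about 10° and coat the faces for about 60 seconds.

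The evidence is qualitative and labs report mixed results, so thin a trial section first and examine it by cryo-TEM. You should see an unbroken platinum band with little streaking behind it.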